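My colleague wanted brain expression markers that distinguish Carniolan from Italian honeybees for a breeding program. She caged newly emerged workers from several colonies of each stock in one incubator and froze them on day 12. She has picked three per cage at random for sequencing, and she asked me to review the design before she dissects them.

Matching age and housing is standard, but it leaves maturation uncontrolled. Within about eight days, some caged workers become forager-like, differing in hundreds of brain genes, so a chance surplus in one stock would yield false markers. She should first profile cuticular hydrocarbons from a larger random sample, cluster them alongside known nurses and foragers, and verify that forager-like bees weigh less and have smaller hypopharyngeal glands. She can then sequence brains matched for state. If the stocks consistently mature differently, she should keep random selection and present comparisons with and without adjustment.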